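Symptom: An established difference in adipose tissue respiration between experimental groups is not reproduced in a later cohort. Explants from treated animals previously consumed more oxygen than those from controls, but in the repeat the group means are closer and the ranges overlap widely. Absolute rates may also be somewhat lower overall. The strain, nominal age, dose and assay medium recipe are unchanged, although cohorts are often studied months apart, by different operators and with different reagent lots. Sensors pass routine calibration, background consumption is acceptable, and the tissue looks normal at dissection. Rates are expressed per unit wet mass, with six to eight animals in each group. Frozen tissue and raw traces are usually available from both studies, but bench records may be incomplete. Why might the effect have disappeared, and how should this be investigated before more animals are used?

Most likely, the first study overestimated a smaller effect, as is common with six to eight animals per group. Compare effect sizes and confidence intervals, using animals as replicates, and test the treatment by cohort interaction. The studies may prove compatible.

If they differ, investigate in this order:

- The assay may have compressed the difference. Larger pieces or longer delays can limit respiration, which would also explain lower rates. Reanalyse both sets of traces blind, with identical windows, and plot rate against mass and run order. Downward trends call for smaller pieces and fixed timing.
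- The treatment may have been weaker. Check compound lot, storage and an independent response, such as weight change or a target marker in frozen tissue. Replace suspect stock.
- The tissue may differ. Larger adipocytes lower respiration per milligram, while housing temperature and diet alter browning. Compare DNA per milligram, citrate synthase and UCP1 across both cohorts in one batch, and match husbandry next time. Facility logs can fill gaps in bench records.

Before repeating, have operators assay split samples of surplus tissue, comparing reagent lots where possible and using an uncoupler to confirm that increases are detectable. If either held tissue on ice, compare that with DMEM at 37 °C, since chilling can lower basal heat output in mouse fat explants and might affect oxygen consumption too. If nothing emerges, run one randomised, blinded study powered for the smallest worthwhile effect, or report both cohorts as inconclusive if that number is impractical.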